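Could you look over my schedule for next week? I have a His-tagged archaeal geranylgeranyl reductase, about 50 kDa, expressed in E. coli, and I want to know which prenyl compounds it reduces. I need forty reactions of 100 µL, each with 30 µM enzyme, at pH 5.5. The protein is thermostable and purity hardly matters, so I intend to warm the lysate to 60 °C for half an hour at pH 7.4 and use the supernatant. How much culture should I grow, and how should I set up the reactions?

What stands out is that you prepare the enzyme at pH 7.4 but use it at pH 5.5. This reductase can stay dissolved through heating and then largely precipitate in acid, making good substrates look inactive. The evidence is limited and the cause is unproven, but an unheated metal-affinity purification is quick and avoids the loss. Use it even though you do not need the purity.

1. Calculate the requirement as mg = µM × mL × kDa / 1000. Yours is 30 × 4 × 50 / 1000, or 6 mg. Allowing roughly 0.15 mg per mL of optimized autoinduction culture, grow 40 mL plus extra for controls.
2. Lyse for an hour at 37 °C in 0.1 M Tris pH 8.0 with 1 mg/mL lysozyme and 0.1 mM PMSF, then clarify.
3. Bind to cobalt or nickel resin and wash with neutral buffer.
4. Elute in a small volume of 10 mM phosphate, 50 mM NaCl and 25 mM EDTA at pH 7.4, since acidic elution lowers recovery. EDTA brings stripped metal with it and is unsuitable for enzymes needing chelatable metals. Imidazole at about 240 mM also works, but can disturb product derivatization and recovery, so test it or desalt.
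5. Acidify only as you assemble reactions. Combine 30 µM enzyme, 100 mM succinate pH 5.5, 200 µM FAD and 500 µM substrate. Start with 65 mM fresh dithionite and incubate at 37 °C for 80 minutes. Measure the final pH, because the eluate also buffers.

Before running all forty, hold one aliquot at the final pH, concentration and temperature for 80 minutes. Centrifuge it, compare pellet and supernatant by SDS-PAGE, and confirm turnover of a known substrate. A gel of the neutral stock cannot tell you whether the enzyme stays dissolved in the reaction.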